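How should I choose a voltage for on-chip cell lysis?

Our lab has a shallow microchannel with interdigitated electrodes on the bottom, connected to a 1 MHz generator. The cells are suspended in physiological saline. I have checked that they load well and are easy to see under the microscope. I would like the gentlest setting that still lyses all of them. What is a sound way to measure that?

Most people would halt the flow and turn up the amplitude until the cells in view burst, but that can overestimate the voltage or give no answer at all. Under your conditions, negative dielectrophoresis moves resting cells to the electrode centres, where the field is weak. Flowing cells are dragged across successive edges, where it is strongest, so measure while pumping.

Begin around 1–2 mm/s, taking speed as flow rate divided by channel cross-section. Verify that intact cells exit the unpowered chip, then apply your top voltage and record both ends. After several transit times (length divided by speed), a passing run shows cells arriving, none leaving, and none piling up inside. Cut the power to check that they return, and allow cooling. Work down about 1 V at a time until some get through.

The last passing voltage applies only to that speed and geometry, so repeat at other speeds. Back it up with an effluent count, and reject runs whose outlet nears 50 °C, because heat also damages cells.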